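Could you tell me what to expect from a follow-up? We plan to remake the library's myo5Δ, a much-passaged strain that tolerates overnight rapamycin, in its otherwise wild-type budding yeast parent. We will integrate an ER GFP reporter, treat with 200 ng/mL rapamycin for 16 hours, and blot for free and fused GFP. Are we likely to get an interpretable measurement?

Plasmid loss often troubles overnight assays, but your reporter is integrated. You are also predicting a new mutant's health from an old stock, which can mislead when a serious handicap has let compensated cells take over. That is probably why library end3Δ tolerates 16 hours of rapamycin while fresh knockouts die extensively and need replacing with acute depletion and an early readout.

The trap requires a severe defect for suppression to hide. Your parent retains Myo3, the other type I myosin, which covers much of Myo5's work. Losing both makes prolonged treatment unusable, but myo5Δ alone is mild and can be assayed at 16 hours.

So expect living cells and an interpretable blot. Make the knockout and keep your overnight endpoint. Divide free GFP by the sum of free and fused GFP, and normalise to wild type to find the size of any defect.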